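Can a protein matter after it has been shut off? Bacteria that carry a jumping gene, together with a highly active enzyme to mobilise it, may dwindle before anyone induces the enzyme. A little probably escapes repression, and the damage from untimely jumps accumulates with each generation.

Yeast offers a second example. Securin primes the chromosome-separating enzyme and also acts as its brake. Cells made to degrade securin can separate their chromosomes early, although cells without its gene do so late, probably because a remnant still primes. In both organisms, a small amount seems to behave very differently from none.

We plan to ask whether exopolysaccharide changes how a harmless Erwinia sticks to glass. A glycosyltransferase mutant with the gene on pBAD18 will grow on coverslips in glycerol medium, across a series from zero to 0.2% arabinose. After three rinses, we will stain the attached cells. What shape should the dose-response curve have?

The series starts at zero inducer, which need not mean zero enzyme. Like the escaped mobilising enzyme or the surviving securin, background transferase from many plasmids may suffice. A flat curve would then falsely suggest that adhesion is independent of polysaccharide.

Nor must production rise with dose. For one Erwinia gene it is normal without arabinose and mutant-like at 0.2%, a decline that remains unexplained.

Predict no shape until polysaccharide has been measured at each dose. Examine the uninduced culture first for rescue, with the empty-vector mutant as the true zero. Run the series in wild type with and without the cloned gene, and exclude doses at which the gene depresses growth or production. Then plot adhesion against measured polysaccharide.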